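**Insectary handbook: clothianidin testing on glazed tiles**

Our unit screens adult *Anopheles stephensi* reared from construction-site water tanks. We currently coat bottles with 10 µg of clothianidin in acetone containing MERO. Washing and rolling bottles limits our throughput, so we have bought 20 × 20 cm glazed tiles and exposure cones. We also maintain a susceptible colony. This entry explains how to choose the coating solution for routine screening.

1. **Settle the MERO level first.** Begin at 2000 ppm in acetone, confirm tolerance with MERO-only tiles, and use that diluent throughout. Clothianidin is much more sensitive to MERO on tiles than in bottles, and dropping to 800 ppm can make it dozens of times weaker.

2. **Express doses per area.** Surface dose in mg/m² equals concentration in mg/ml × volume in ml ÷ area in m². Spreading 2 ml over our 0.04 m² tiles gives 50 times the concentration. The bottle dose, over 0.028 m², is 0.357 mg/m². Do not adopt it for screening. Although insecticides in plain acetone transfer roughly by area, those needing MERO can be about 10–200 times weaker on tiles, making susceptible mosquitoes appear resistant.

3. **Test the susceptible colony over a wide range.** Use fivefold dilutions from 500 to about 0.006 mg/m², because a narrow series may miss the response. Dry for one hour, expose for 30 minutes and score at 24 hours. Expect half to die somewhere near 1 mg/m². That estimate has little evidence behind it, so rely on our own curve.

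4. **Fill in the transition.** Add intermediate doses and confirm that mortality levels off near 100% on independently coated batches, since this compound behaves inconsistently.

5. **Choose a provisional discriminating dose.** Double the fitted LC99.9, the dose killing 99.9%, and divide by 50 for the coating concentration in mg/ml. Keep MERO, volume and timings fixed, because the calibration depends on them.

6. **Accompany field samples with susceptible controls and standard bottles.** Reference survivors point to an assay fault. Bottles need the reference too, as they can underperform with short drying times. Topical application bypasses the surface and helps separate poor delivery from resistance.

7. **Base formal reports on standard assays.** No tile discriminating dose has been validated.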